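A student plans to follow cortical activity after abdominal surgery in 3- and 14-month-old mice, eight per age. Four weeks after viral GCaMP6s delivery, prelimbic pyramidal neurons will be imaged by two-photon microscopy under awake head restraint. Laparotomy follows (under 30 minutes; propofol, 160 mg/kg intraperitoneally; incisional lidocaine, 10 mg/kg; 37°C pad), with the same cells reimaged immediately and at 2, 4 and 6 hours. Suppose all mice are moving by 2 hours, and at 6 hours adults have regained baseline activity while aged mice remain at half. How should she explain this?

The first question is whether propofol is still acting, since movement returns before the drug has gone. From the peritoneum it passes through the liver and reaches the brain, then redistributes to muscle and fat and is converted to essentially inactive conjugates. Older, fatter mice could retain more. However, mice clear propofol rapidly, 14 months is only middle age, and every animal was moving at least four hours before the last image. Residual drug could matter at 2 hours, but halving activity at 6 would probably require near-sedating concentrations. The lidocaine should also be largely cleared.

The signal itself passes from spikes to calcium to fluorescence, and can be lost through bleaching or focal drift. Both ages undergo the same imaging, though, and the adults recover. Stable resting fluorescence and cell registration would dispose of this concern.

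She should report prolonged postoperative suppression of prelimbic calcium activity in older mice, most likely reflecting greater vulnerability to surgery rather than lingering propofol. Inflammatory signalling is a plausible mechanism, although it was not measured, and half the calcium activity need not mean half the spikes. Age-matched mice given both drugs without laparotomy would secure the attribution, and should be near baseline by 6 hours.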